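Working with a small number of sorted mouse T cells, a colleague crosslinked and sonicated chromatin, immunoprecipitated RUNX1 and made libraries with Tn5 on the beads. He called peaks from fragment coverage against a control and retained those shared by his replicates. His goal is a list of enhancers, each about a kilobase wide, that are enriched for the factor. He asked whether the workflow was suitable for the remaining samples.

The workflow is suitable, and he should continue. On-bead tagmentation causes trouble when a binding position is inferred from strand-specific 5′ ends. It can mix the strands around a site and favor longer fragments, so such work calls for adapters ligated to the sonicated ends. His analysis asks only which kilobase-wide regions are enriched, and it uses coverage without relying on strand separation. With few cells, the simpler preparation is a sensible choice. He can process the remaining samples the same way and report the reproducible enriched enhancers.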